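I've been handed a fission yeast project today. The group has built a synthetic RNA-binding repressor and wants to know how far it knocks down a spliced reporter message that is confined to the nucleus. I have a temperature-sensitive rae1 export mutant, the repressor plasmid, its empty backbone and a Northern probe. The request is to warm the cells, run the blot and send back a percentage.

I should first cross an rrp6 deletion into the export mutant. Otherwise the nuclear exosome may clear the stranded reporter by itself, and I'd mistake a good repressor for a poor one. Then I'll follow backbone-only cells after warming and pick a harvest with old message mostly gone and plenty of spliced reporter left. My percentage will be 100 × (1 − repressor/backbone), using spliced signals normalised to a stable RNA. I'm borrowing this from budding yeast, where reports are inconsistent, so I need to see the deletion lift my blocked control before relying on it.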